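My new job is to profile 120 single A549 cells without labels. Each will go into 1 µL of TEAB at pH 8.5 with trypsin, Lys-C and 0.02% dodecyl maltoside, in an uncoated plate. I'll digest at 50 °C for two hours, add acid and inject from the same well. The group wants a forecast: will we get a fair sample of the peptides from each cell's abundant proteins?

Most people would worry about peptides sticking to bare plastic, but with that detergent in the mix, precoating should add nothing.

What catches my attention is that two customary steps have been dropped together, and nothing has taken over their job of keeping a reactive group in one known state. When a measurement recognises only expected forms, whatever wanders into other forms looks absent. The loss follows chemistry, so it hits the same class every time.

The missing steps are reduction and alkylation, and the class is cysteine peptides. They probably remain tied in disulfides or become oxidized, and the search passes over them. My forecast is therefore a biased sample, perhaps with virtually no cysteine peptides, and with some marginal proteins lost altogether. We could easily blame the instrument.

I should restore reduction and leave out only alkylation. Fresh 1 mM dithiothreitol (DTT) in the master mix costs no extra transfer. Straight after digestion, I'll add 3 µL of 0.5% TFA, since a pH near 2 suppresses reoxidation, and keep the plate cold. The search must treat cysteine as unmodified.

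That could yield nearly a fifth more precursors and somewhat under a tenth more proteins. Not every lab sees a benefit, so before promising it I'll compare size-matched cells with and without DTT on one plate, injected in random order and searched without match-between-runs.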